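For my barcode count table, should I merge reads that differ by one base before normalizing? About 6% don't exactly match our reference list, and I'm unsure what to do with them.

Yes, but merge them into your reference barcodes rather than into each other, and only when the match is unambiguous. Do this on raw counts, before normalizing. A 6% mismatch rate is ordinary: a 20-base barcode with 0.3% error per base gives about that much.

1. Check the minimum Hamming distance between your reference barcodes. If it is at least three, correcting one mismatch is safe. If a few pairs are closer, require exact matches for those.
2. Assign exact matches first, and never merge two barcodes that are both on the reference list.
3. Assign each remaining read if it is one substitution from exactly one reference barcode, and discard the rest. A lookup table of all single-base neighbours, with collisions removed, does this quickly.
4. Normalize using assigned reads only, and record the exact, corrected and discarded fractions for each sample.

Before moving on, look at the 20 most abundant unmatched sequences. Ordinary errors are one base from an abundant barcode and usually at around 1% of its count or less. Sequences that look shifted suggest an indel or a trimming problem, which you can address by extracting the barcode using its constant flanks instead of a fixed position. An abundant sequence with no close match may be missing from your list or come from another library, so check it against your lab's other pools. If a one-base neighbour rivals its parent in abundance, it is probably a real clone with a synthesis or cloning mutation, and I would keep it separate.

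Using exact matches alone is also perfectly defensible, and it is the better choice if your barcodes are short or closely spaced. Losing 6% of reads costs very little precision when the loss is similar across samples. Plot exact against corrected counts once, and if they follow a tight line with no sample behaving differently, either table will serve and you can get on with the analysis.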